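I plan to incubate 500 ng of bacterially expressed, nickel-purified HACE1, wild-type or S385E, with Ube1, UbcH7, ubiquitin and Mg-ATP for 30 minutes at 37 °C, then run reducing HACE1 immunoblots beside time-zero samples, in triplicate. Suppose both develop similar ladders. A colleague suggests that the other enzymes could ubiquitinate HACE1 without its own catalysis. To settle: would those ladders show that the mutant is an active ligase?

Let's follow the ubiquitin through the tube. Ube1 activates it and passes it to the catalytic cysteine of UbcH7. Normally it then moves to the catalytic cysteine of HACE1 and finally onto a lysine. Because we run reducing gels, thioester intermediates are stripped off, so a ladder that appears after time zero represents stably attached ubiquitin.

Now we can ask whether the route could skip HACE1's cysteine. Some E2 enzymes do modify lysines without an E3, so the suggestion is reasonable in general. But UbcH7 has very little intrinsic reactivity towards lysine and essentially hands ubiquitin to cysteines, which is why it works with HECT and RBR ligases. Ube1 is also a poor direct donor to other proteins' lysines. To mislead us, these side reactions would have to build a ladder comparable to wild-type autoubiquitination in 30 minutes, whereas we would expect a trace at most.

Could another ligase have come along in the preparation? Nickel purification does leave contaminants, but ordinary expression strains of E. coli have no ubiquitin system to contribute one. And since each version is expressed and assayed separately, the mutant tube contains no wild-type HACE1 to do the work for it. A catalytically dead C876S control would make the point visible to a reader, but our interpretation does not hinge on it.

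So yes, we would read those ladders as showing that S385E is an active ligase, capable of autoubiquitination in vitro. Similar ladders at a single endpoint do not establish equal rates or normal activity towards a substrate such as Rac1, which would need a time course with that substrate. They do show that the substitution has not abolished catalysis.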